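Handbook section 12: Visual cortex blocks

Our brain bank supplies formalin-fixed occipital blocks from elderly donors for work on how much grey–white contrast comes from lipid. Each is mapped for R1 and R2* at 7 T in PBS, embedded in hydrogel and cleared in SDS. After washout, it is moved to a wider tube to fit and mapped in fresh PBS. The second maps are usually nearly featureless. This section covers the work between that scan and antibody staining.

The need for a wider tube shows that the block has swollen. Its volume may have tripled, so featureless maps can reflect dilution as well as missing lipid.

1. Postpone staining and immerse the block in 47.5% 2,2′-thiodiethanol (TDE) until volume and rates settle. This restores roughly the original size, which PBS washing fails to do.
2. Segment grey and white matter at every stage, because both must return close to baseline for a fair comparison.
3. Map both rates again, since shrinking may bring back contrast that you would otherwise assign to lipid.
4. Include a vial of medium in all sessions and review the echo decays, because TDE has its own signal and affects relaxation.
5. Record 1 − C(after)/C(baseline) for each rate, with C meaning white minus grey. List both media, as PBS matches the buffer and TDE matches the volume.
6. Assay neighbouring tissue for iron and lipid, because iron loss and incomplete clearing distort both figures.

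Recovery is poorly characterized and may partly reflect the solvent, so measure it in every block.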